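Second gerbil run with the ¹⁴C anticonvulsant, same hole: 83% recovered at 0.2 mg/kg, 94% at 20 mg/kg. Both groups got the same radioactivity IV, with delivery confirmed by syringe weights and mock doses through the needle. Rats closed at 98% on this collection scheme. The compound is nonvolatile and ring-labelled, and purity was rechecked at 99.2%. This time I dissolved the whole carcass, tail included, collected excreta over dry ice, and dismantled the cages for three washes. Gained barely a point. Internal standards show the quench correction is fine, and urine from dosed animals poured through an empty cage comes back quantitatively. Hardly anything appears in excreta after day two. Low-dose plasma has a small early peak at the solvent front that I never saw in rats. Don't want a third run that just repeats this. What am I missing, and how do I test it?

My bet is exhaled ¹⁴CO₂. Rings can be opened metabolically, and a saturable gerbil pathway would explain the larger low-dose loss. The early peak could be a small fragment such as formate or bicarbonate.

1. Acidify retained early plasma in a sealed vial with a separate alkali trap. Trapped counts support bicarbonate or a volatile acid, although a negative won't exclude exhalation.
2. Give two gerbils 0.2 mg/kg and immediately house them in sealed, flow-through cages with two serial 1 M sodium hydroxide traps, plus charcoal for organic volatiles. Change traps at 1, 2, 4, 8, 24 and 48 hours. Validate beforehand with acidified labelled bicarbonate, and let chemiluminescence fade before counting.
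3. If the traps are blank, digest those carcasses with off-gas trapping to catch label lost during processing.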